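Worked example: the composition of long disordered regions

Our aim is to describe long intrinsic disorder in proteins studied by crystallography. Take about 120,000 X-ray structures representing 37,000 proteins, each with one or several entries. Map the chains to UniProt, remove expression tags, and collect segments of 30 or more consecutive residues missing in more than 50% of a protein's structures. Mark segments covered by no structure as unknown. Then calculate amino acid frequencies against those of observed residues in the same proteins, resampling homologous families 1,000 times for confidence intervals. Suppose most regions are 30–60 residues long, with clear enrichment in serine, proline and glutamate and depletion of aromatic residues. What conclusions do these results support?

Using observed residues from the same proteins largely controls for organism and protein class, while tag removal excludes an obvious artificial source of compositional bias.

The majority rule could admit segments that fold in some structures. However, this affects only proteins with conflicting entries, and those segments are still usually unresolved. Including them, or occasional folded but mobile domains, should make the missing set more like the ordered reference. That could shift counts and boundaries, but would tend to weaken the serine, proline and glutamate enrichment rather than create it.

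Selection for crystallisation does not cancel in the same way. Very long disordered regions are often trimmed away or prevent crystallisation, so the predominance of 30–60 residue segments partly reflects what can be crystallised. This would matter for a proteome-wide claim, but the stated aim is narrower, and uncovered sequence is correctly marked unknown.

The results therefore support the conclusion that long unresolved regions in crystallised proteins are mostly 30–60 residues long and have the composition characteristic of intrinsic disorder: more serine, proline and glutamate, and fewer of the aromatic residues that stabilise folded cores. The lengths describe regions retained in the constructs.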